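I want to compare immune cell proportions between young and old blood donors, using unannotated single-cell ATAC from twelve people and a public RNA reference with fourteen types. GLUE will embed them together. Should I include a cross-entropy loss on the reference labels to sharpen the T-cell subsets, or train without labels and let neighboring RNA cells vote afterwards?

Notice that the sharpening would be taught in one kind of measurement and relied on in another. Boundaries that suit the first may be faint in the second, and stretching a common space around them probably pulls the two out of register.

Your loss would separate T-cell subsets by their transcripts, with no assurance that the chromatin profiles move along with them. If memory cells then fall among naive ones, your proportions will be wrong, and a real shift with age could be blurred.

I'd train without labels. That extra loss seldom helps transfer, and GLUE in particular usually gets less accurate with it, even on shared types. Integrate the counts, then label each ATAC cell from its 30 nearest RNA neighbors. Reconsider only if you obtain independent ATAC labels, and supervision improves mean per-type recall on held-out donors by more than it varies between runs.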